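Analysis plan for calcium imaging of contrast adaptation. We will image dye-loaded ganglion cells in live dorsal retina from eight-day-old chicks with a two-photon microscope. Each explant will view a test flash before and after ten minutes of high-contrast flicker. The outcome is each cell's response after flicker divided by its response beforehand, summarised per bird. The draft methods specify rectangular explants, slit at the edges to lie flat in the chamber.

A quick calculation of these ratios could report injury as adaptation. Corners in chick retina tend to initiate spreading depression, a depolarising wave that can suppress responses throughout an explant, whichever instrument is watching. Imaging far from the edge offers no protection, so the draft methods are amended as follows.

**Preparation.** We will dissect under infrared light in oxygenated, high-magnesium Ringer. Explants will be about 2–3 mm across and taken only from areas that never folded, even if this makes them smaller. All corners will be rounded before transfer, and forceps damage will be trimmed along a curve. Sketches will record orientation, with no slits or notches.

**Inclusion.** Ratios will be calculated only for explants with stable baseline flash responses. A travelling milky front or a slow calcium wave sweeping the field will exclude the whole explant, regardless of its ratio.

**Limits.** Rounding rests on practical experience, and its independent benefit is unknown. We will therefore report exclusions and inspect each wave's origin for corners, folds or grip marks to correct in later dissections.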